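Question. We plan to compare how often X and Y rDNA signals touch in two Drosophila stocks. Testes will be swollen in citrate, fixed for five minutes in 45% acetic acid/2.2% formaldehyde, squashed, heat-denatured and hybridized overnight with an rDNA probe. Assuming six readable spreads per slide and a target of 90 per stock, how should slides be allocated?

Model answer. A harsh treatment precedes detection, and such treatments can create the very thing being detected. If that applied here, slides would first be needed for a fixative pilot.

It does apply in strand-specific CO-FISH, where DNA must become single-stranded only through removal of a BrdU-labeled strand. There, even brief fixation in 45% acid can give signal without BrdU, probably by breaking DNA, so 13% acetic acid/4% formaldehyde is used.

These slides, however, are heat-denatured. Both strands are exposed deliberately, and only the position of the locus is scored. The standard fixative suits this ordinary FISH, so keep it and prepare 15 slides per stock, 30 in all.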